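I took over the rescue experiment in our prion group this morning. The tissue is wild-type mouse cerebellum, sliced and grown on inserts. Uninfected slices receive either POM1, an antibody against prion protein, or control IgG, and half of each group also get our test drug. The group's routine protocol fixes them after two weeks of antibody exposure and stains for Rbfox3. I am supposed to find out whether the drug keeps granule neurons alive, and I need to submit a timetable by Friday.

Seeing wild-type tissue in a prion project makes me check the duration first. If these slices were infected with RML, I would have to wait for prions to build up over roughly eleven weeks and then wait about two months more for measurable neuron loss. I would be planning for days 140–168, much as I would in the mouse, since an early harvest could leave nothing to rescue.

But my slices are uninfected, and the injury comes from an antibody. POM1 triggers toxicity by binding the normal prion protein already on the cells, and it acts over days to weeks. Nothing has to replicate first, so the reason for a six-month culture is absent. Extending the run would just use up drug and risk losing slices.

I will submit the routine two-week timetable. I will code the samples, measure Rbfox3 area in three granule layer fields per slice, and average them. Once I have confirmed that POM1 alone reduces the signal relative to control IgG, I will compare POM1 slices with and without the drug.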